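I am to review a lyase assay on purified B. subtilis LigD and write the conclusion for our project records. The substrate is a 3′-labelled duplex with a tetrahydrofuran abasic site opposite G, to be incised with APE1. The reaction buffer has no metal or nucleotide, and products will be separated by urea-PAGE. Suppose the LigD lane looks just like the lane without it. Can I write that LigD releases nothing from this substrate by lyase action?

I should accept the negative and record it for this substrate.

My reason for pausing is that this enzyme can give a misleading blank. When UDG and APE1 make a one-nucleotide gap bearing a natural 5′-dRP, B. subtilis LigD shows no release unless it can fill that gap. With such DNA, I would insist on Mn²⁺ and the complementary nucleotide before believing an empty lane.

But the residue here is tetrahydrofuran. A dRP lyase works by β-elimination, which depends on the sugar opening to an aldehyde that can form a Schiff base with the enzyme. Tetrahydrofuran lacks the hydroxyl needed for that ring opening. It resists the reaction whether the gap is filled or empty. Adding manganese and dCTP might let LigD extend the upstream strand, but it would not make this residue a lyase substrate. There is no hidden release for those additions to uncover.

That leaves me with the ordinary job of reading the gel.

First, I will check the oligonucleotide record so that I name the analogue and the label position correctly.

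Second, I will look at the no-LigD lane to confirm that APE1 produced the expected incised fragment. That band marks the downstream strand with the analogue still attached.

Third, I will inspect the LigD lane for a slightly faster band, which is where a strand that had lost its sugar phosphate would run. I will compare the signal at that position with the same region of the control.

Fourth, if the lanes match, I will write, “No lyase product was detected from the incised tetrahydrofuran substrate, as expected for an analogue resistant to β-elimination.” That sentence ties the result to the DNA used and makes no claim that the protein lacks lyase activity.

I will then file the result without requesting a repeat with metal and nucleotide.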